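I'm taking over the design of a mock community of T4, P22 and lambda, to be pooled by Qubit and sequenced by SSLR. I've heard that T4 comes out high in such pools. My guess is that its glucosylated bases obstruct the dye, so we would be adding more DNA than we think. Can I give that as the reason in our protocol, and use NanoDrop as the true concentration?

No on both counts. I can state that T4 gets some two to three and a half times its nominal share with single-stranded ligation. Poor dye binding is the leading explanation, but a preference during shearing or ligation remains possible. NanoDrop isn't established as the true mass, and pooling by it doesn't ensure proportional reads.

I'll keep SSLR, because multiple displacement amplification loses nearly all T4. I'll record both readings for RNase-treated, cleaned T4 and lambda, pool by Qubit, and write, "Excess T4 reads are expected, possibly because Qubit underestimates this DNA."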